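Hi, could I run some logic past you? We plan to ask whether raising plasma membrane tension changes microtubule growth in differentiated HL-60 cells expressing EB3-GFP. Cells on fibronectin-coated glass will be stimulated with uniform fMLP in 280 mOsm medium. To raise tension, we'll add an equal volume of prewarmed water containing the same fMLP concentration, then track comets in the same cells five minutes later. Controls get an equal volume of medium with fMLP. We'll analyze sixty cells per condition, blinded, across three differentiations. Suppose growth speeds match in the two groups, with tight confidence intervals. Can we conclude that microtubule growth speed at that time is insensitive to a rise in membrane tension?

The inference requires that membrane tension be elevated at five minutes and that nothing else in the treatment conceal its effect. Adding an equal volume of water takes the medium from 280 to about 140 mOsm. Matched fMLP, prewarming and the medium-addition control deal with changes in stimulus, temperature and fluid disturbance. Blinding and three differentiations support the measurement, and tight intervals make poor precision an unlikely explanation for the match.

A shock of this size should swell the cells and raise tension initially. However, neutrophil-like cells regulate their volume and unfold membrane reserves over minutes, so the size of the rise remaining at five minutes is uncertain. A tether force measurement could settle that point.

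The harder problem is that the water enters the cytoplasm in which the microtubules grow. An ideal osmometer would double its water volume, and even a much smaller swelling dilutes free tubulin and its regulators. Because growth speed depends on tubulin concentration, this tends to slow the comets. Swelling also reduces crowding and viscosity, which can speed them up, and it changes ionic strength. These effects act directly on polymerization, need not be small, and are all absent from the control.

Suppose, for illustration, that tension slowed growth by a fifth while the more fluid cytoplasm accelerated it by a quarter. The speeds would match exactly, despite a substantial tension effect. Such cancellation need not be what happened, but the net cytoplasmic effect is unknown, so tight intervals on the combined response put no comparable bound on the contribution from tension. More cells would not separate them.

The result would therefore show that growth speed is unchanged five minutes after this hypotonic shock, but calling it insensitive to tension risks mistaking opposing effects for no effect. That claim needs the comparison repeated with tension raised in isotonic medium, for example by micropipette aspiration, with tether force confirming the rise at the time of imaging.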